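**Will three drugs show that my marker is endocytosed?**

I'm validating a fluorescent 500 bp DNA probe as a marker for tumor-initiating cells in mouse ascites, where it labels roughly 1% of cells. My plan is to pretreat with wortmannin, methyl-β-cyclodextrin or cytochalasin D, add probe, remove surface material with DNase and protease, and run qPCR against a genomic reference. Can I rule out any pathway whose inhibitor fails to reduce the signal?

**Best answer**

You could end up ruling out the very pathway your marked cells use. In tumor populations like yours, some inhibitors raise the signal about 5- to 30-fold, even after both digestions. Membrane damage is one possible reason. Because qPCR adds up the whole tube, comparable entry into a few percent of the other cells would hide a complete block in your 1%.

Titrate several drugs per pathway alongside vehicle. Rises can occur even at titrated doses, so include a membrane-impermeant dye during the probe incubation and compare treated and vehicle samples by flow cytometry. You want the probe in dye-positive cells to be small relative to normal uptake.

If those cells hold a lot, start by trying less drug, a different drug or sorting for intact cells. If they hold little, carry on, unless labeling or the digested qPCR signal has gone up. In that case, strip and image the dye-negative cells to see whether the probe is bound or inside.

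In your validation, list a pathway as untested whenever its inhibitor gives a large rise you cannot explain.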